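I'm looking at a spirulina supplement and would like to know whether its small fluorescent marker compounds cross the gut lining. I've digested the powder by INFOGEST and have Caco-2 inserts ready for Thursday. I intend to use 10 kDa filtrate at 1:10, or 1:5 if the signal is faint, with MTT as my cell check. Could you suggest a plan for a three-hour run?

A quick run could report leakage as absorption, since 10 kDa filtrate can slash electrical resistance at 1:10 while MTT looks healthy. Centrifuge your digest, filter it through 3 kDa instead, and confirm your markers get through. Start at 1:10, which usually spares the barrier, because 1:5 suits only some foods.

Experience elsewhere is mixed, so pilot the full three hours first. Divide final by initial resistance, then by the same ratio for medium-only wells. Proceed if that gives at least 0.80 and viability reaches 80% of control, and otherwise dilute more.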